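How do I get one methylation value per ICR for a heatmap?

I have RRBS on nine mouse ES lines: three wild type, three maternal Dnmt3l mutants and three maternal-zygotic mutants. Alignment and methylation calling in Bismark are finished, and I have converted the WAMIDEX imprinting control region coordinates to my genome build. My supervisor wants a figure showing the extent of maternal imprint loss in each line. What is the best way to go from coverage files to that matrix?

**Best answer**

The usual recipe is to intersect the files with the catalogue and average what survives, but that trusts edges which are only approximate. One real region may be listed as two pieces, or continue beyond its stated end. If your RRBS fragments land in the omitted stretch, you can throw away almost everything and mistake the result for poor coverage. Work in this order instead.

1. Run differential methylation on the whole genome first. Reasonable cutoffs are 20 or more reads in each line, a change of 25 or more percentage points, and q ≤ 0.01.

2. Draw each locus with its internal gaps and 1–2 kb of flank, showing nonsignificant CpGs too. Tally tested and hypomethylated sites separately for intervals, gaps and flanks. This inspection matters most.

3. Find stretches that are about half methylated in wild type and severely depleted in your maternal-only mutants. The combined mutants are less specific, since lacking zygotic DNMT3L moderately reduces methylation in many other places.

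4. Fuse intervals at a locus if such a stretch connects them. Where one adjoins an edge across replicates, move the edge to its last CpG. Go no further than the pattern and reads support. Blanket padding or someone else's extensions may pull in unrelated DNA.

5. Freeze the coordinates for all nine lines. Each heatmap cell is the mean of 100 × methylated reads / total reads over all CpGs passing coverage in every line, significant or not.

6. List each edit with scores and site counts before and after. Wild type should still be around 50%, and the new sites should act like those in well-annotated ICRs. Grey out a row only after checking its surroundings, and don't read a scarcity of significant hits as an intact imprint.

Expect to leave most intervals alone. The evidence for editing is limited to a few loci, and selecting edges in the samples you score can overstate loss, so check important edits in separate lines or by allele. Your edges are only scoring limits and do not define the functional element. They cannot help where reads are absent or your controls have lost the imprint.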